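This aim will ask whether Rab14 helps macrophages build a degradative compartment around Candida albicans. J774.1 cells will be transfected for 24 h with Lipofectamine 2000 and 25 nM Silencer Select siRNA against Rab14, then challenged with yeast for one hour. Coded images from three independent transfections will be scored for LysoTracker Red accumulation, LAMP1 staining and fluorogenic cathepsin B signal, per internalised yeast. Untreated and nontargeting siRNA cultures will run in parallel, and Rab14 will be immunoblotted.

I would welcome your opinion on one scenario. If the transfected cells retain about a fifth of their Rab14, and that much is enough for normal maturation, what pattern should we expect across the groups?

Let's start from the premise that a fifth of the Rab14 does the whole job. Any defect we saw would then have to come from something else, so we can ask what might produce one while the blot and controls looked fine.

One candidate is silencing of relatives such as Rab2 and Rab4, which neither a nontargeting siRNA nor a Rab14 blot would reveal. But efficient cleavage needs a near-perfect match over about 19 nucleotides, and similar proteins usually differ considerably at that level. Silencer Select sequences are screened against such matches and chemically modified to reduce off-target activity. Some seed-mediated repression is possible at 25 nM, but it is usually modest, and we would need enough to disrupt maturation within 24 hours. That is unlikely, and aligning the sequence against those transcripts is an easy check.

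We might also wonder about Lipofectamine, since cationic lipid enters endosomes and can stress macrophages. Any effect a day later is probably small, and it would move both transfected groups together relative to untreated cells, so our design would expose it.

We should therefore expect the Rab14 band to fall to about 20% in the targeted group alone, while LysoTracker accumulation, LAMP1 staining and cathepsin B signal per internalised yeast are about the same in all three groups. That would tell us that an 80% reduction does not measurably impair these markers at one hour. It would not show that Rab14 is dispensable, because sufficient residual protein and no requirement at all predict the same pattern. To separate those, we would need a knockout or much deeper depletion, with rescue of any defect that appeared.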